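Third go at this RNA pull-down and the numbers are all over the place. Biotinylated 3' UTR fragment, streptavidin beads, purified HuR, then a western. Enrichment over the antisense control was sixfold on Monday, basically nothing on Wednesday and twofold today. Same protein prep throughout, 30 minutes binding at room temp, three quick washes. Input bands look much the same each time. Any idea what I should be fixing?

My best bet is that the RNA on the beads varies between runs, through degradation or uneven loading. Steady input bands only vouch for the amount of protein. First compare the raw bands across your three blots, relative to input. A falling sense signal points to the RNA or the washes, while a rising antisense signal points to background.

1. The RNA may be degrading or loading unevenly. Run both stocks on a denaturing gel, along with RNA recovered from beads after a mock binding with your HuR, since purified proteins often carry RNase. Use single-use aliquots and RNase inhibitor, load equal moles (around 10 to 20 pmol per 20 µL magnetic slurry), and check depletion from the supernatant.

2. Background may be swinging the ratio, since a small change in a faint antisense band has a big effect. Block with BSA, include 0.1 mg/mL yeast tRNA and 0.05% NP-40, and add a beads-only control. Check the antisense for U-rich stretches too, because A-rich runs in your UTR become HuR sites in the complement.

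3. Quick washes are hard to reproduce. Do three timed two-minute washes in 1 mL cold buffer with 150 mM salt, and change tubes for the last.

4. HuR may be aggregating with storage or thawing, which an input lane won't reveal. Use a fresh aliquot, spin it for ten minutes at top speed, and try 20 to 50 nM with 1 mM DTT.

5. RNA folding may differ between days. Heat it to 70 °C for three minutes without magnesium, then cool it in binding buffer the same way each time.

Next time, run triplicates on one day with a known binder, such as the c-fos AU-rich element, and quantify as percent of input against a dilution series. Scatter within the day implicates handling or the blot, while tight replicates suggest reagents changing between days. If it stays noisy, switch to a gel shift, which avoids beads and washes altogether.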